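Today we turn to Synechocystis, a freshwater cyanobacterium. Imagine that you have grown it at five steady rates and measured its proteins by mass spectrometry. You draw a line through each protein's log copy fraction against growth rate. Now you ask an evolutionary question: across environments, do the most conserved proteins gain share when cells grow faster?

Such numbers come from one laboratory's lamps, media and instrument, and every slope inherits their quirks. Elsewhere, many signs would flip, and your evolutionary trend might disappear or run backward. So find every wild-type, steady-state dataset with at least a twofold growth range. Fit each alone. Average each protein's slopes, weighting by one over the squared standard error. Then redo everything on random subsets of conditions, about a hundred per size. Is the correlation with conservation still strengthening when you run out of data? Then you have probably underestimated it.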